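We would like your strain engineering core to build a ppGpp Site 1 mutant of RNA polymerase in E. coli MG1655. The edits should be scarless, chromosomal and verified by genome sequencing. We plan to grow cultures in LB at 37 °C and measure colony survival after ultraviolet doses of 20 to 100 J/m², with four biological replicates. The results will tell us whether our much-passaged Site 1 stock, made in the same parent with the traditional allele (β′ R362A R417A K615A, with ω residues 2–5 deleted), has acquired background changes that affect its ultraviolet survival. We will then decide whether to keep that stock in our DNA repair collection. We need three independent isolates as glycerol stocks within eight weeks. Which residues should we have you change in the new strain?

The choice of residues depends on the comparison being made. The new strain must reveal whether the old stock has acquired background changes, so any designed difference between them would offer a second explanation for altered survival.

There is a possible case for a cleaner allele. Deleting ω residues 2–5 alters the start of rpoZ and might affect ω abundance or expression of the downstream spoT gene, which helps set the balance of ppGpp synthesis and breakdown. The β′ substitutions might also have effects beyond ppGpp binding. These possibilities matter when attributing a phenotype to Site 1, but here both strains would share them. Omitting the deletion or choosing fewer substitutions could make a sound stock appear to have drifted.

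Another concern is that the rebuilt mutant could acquire compensatory mutations and so come to resemble the old stock. Three independent, genome-sequenced isolates make that unlikely to pass unnoticed. Differences between parents are also dealt with, since both constructions use the same one.

Finally, Site 1 loss alone might have little effect on ultraviolet survival in otherwise repair-proficient cells. That would not defeat the test, because a background change affecting survival would still separate the old stock from the fresh isolates.

The core should therefore rebuild the traditional allele exactly: R362A, R417A and K615A in β′ (rpoC), with residues 2–5 of ω (rpoZ) deleted. Confidence in this choice is high. The three isolates are expected to agree with one another, and a reproducible departure by the old stock would point to background changes and justify replacing it.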